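See blisters all over a dish of BeHAPe cells, and you might decide that the culture was sick to begin with. Yet this human line, used for recording sodium currents, blisters when pipetted or put into fresh medium. An unintended mutation probably makes it vulnerable, but the experimenter supplies the trigger.

Now take cotton seedlings given a reporter gene by Agrobacterium. You might credit all the signal to the promoter's everyday activity, but the bacteria also arouse wound genes, some strains more than others, for unknown reasons. In each case, something we provoked looks like something we discovered.

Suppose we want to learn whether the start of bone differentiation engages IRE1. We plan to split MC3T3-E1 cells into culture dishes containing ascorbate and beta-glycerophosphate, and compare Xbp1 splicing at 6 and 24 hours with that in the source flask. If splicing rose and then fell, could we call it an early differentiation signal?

Look at what else happens at time zero. Whenever manipulation and stimulus coincide, the cells' answer to one can be assigned to the other. Splitting is our pipette or bacterium, and spliced Xbp1 is our blister or wound transcript. We would risk crediting differentiation with a pulse that needs no supplements at all.

So no, we couldn't. In MC3T3-E1 cells, ordinary passaging produces that very pulse, highest near 6 hours and gone by 24. It tracks attachment and spreading, and occurs without trypsin too. Seed at least a day ahead, at a density that stays subconfluent, and only then add the supplements. Harvest unsupplemented dishes at every time point, and check that they resemble a subconfluent culture left alone for about 48 hours.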